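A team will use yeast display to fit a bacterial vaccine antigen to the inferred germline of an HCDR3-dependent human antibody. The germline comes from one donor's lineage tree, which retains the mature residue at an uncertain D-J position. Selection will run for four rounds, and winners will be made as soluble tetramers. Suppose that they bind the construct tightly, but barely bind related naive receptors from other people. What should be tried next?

Model answer. The antigens were optimised on one representative and then judged on independently formed relatives. Optimisation exploits whatever the representative offers, including traits that its relatives seldom share, so further rounds need not close the gap.

The representative here descends from a single rearrangement. Other people cut and join the same segments differently, and may usually place another amino acid at the uncertain site. If the mature residue helps binding, selection will have overrated antigens that depend on it, and the team could wrongly decide that this antibody class cannot be primed. That explanation is a hypothesis, borrowed from limited evidence on an HIV antibody.

The next step is to rebuild the selecting antibody around what people commonly make. Search deep repertoires of naive heavy chains from several unexposed donors for the same D-J junction, holding the spacing constant and allowing anything at the uncertain site. Collapse each donor's clonotypes to single counts, and take the most frequent residue, whether or not the mature sequence or D gene suggests it. If the hypothesis is right, this substitution should weaken binding to the old winners. Reselect with the revised antibody, and since one construct still omits much diversity, test the new hits against a range of natural junctions.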